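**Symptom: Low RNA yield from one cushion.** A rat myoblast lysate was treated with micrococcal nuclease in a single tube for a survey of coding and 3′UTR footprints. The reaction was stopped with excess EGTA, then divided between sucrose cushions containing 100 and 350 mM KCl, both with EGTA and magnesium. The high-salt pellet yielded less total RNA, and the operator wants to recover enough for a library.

Troubleshoot this as an ordinary recovery loss. Check both supernatants for rRNA, verify the spin and resuspension, and use the cushion that recovers ribosomes better. Salt needs different treatment when it is present during cutting, where 350 mM can preserve nuclease-sensitive 3′UTR footprints and raise their share. That effect varies among labs, so check it by enzyme titration if you ever change the digestion buffer. Here, both portions came from one reaction that was stopped before the salt differed. They were digested identically, so no titration is needed.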